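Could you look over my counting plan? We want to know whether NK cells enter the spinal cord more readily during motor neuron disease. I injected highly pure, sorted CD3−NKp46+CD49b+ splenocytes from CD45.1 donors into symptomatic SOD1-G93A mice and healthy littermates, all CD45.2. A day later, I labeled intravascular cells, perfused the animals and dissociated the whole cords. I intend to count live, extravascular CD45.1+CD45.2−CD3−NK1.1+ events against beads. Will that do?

Yes. Trouble arises when a gate admits the diseased cord's own microglia and macrophages, which can apparently express NK1.1 and mimic NK recruitment. Results differ among groups, so check CX3CR1 and F4/80 if you later count host cells. Here those cells carry CD45.2 and are already excluded, while your donor cells were purified as NK cells.

Keep your gate, setting the donor boundary with an uninjected cord. Multiply gated events by beads added over beads acquired, compare genotypes using one value per mouse, and report donor NK cells recovered per cord.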